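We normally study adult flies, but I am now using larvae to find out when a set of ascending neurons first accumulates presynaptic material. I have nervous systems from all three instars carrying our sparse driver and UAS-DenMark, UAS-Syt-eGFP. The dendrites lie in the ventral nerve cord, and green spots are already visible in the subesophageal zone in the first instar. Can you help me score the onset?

First cross your reporter stock to flies without Gal4, and stain and image each instar identically alongside your experimental larvae. This reporter can label the subesophageal zone aberrantly even with sparse drivers, which could make onset look too early. That warning is qualitative and may not hold in larvae, so let your controls decide. Score onset as the earliest stage when spots follow your axons in single sections and clearly exceed the range in stage-matched controls. Keep the region in your analysis, because ascending neurons can really terminate there.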